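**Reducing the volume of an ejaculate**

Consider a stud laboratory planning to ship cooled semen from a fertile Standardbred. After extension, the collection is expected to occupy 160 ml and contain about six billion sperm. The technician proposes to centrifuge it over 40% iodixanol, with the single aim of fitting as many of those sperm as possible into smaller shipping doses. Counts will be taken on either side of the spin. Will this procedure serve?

The choice of layers follows from the purpose of the spin. A 40% iodixanol cushion supports almost all the sperm in fresh stallion semen, whether they are healthy, dead or DNA-fragmented. This is a drawback when the goal is better DNA integrity, since the recovered population is scarcely altered. Such work calls for suspending the semen in 30% iodixanol between 40% and 20%, and keeping the cells that rise to the 20%/30% boundary.

Here the aim is only to reduce volume while retaining cells, and the cushion's lack of selectivity is an advantage. Roughly 96% of the sperm remain above it. Sorting them by density would leave little more than half, and so would sharply reduce the number available to ship.

The technician should underlay the extended semen with the cushion, centrifuge at the laboratory's established settings and remove most of the supernatant. The entire sperm band is then recovered, counted and diluted with extender to the shipping concentration. The ordinary 40% cushion is the correct choice and should be used as proposed.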